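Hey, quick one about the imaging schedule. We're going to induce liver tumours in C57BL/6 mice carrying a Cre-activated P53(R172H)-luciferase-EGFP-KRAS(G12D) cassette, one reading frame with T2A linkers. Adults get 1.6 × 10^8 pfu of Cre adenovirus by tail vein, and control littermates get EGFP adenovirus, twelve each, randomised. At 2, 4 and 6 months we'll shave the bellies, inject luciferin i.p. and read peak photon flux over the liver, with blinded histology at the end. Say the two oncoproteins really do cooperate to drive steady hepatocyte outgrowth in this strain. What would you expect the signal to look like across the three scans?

Because luciferase shares a reading frame with both oncoproteins, recombined hepatocytes and their descendants should emit light. The cassette is genomic, so expression persists after the adenovirus disappears, and flux should roughly follow the number of viable recombined cells.

Antiviral immunity could remove some founders, but it acts mainly in the first few weeks. It would have to eliminate nearly all of them to prevent a later rise, which is unlikely at this modest dose. Residual 2A residues could alter protein activity, but KRAS comes last, preserving the C-terminus needed for membrane anchoring, and functional cooperation is already assumed.

Black fur and pigmented skin absorb light. Shaving removes the main barrier, and pigment from regrowth should largely resolve between scans two months apart. An occasional dark patch could depress one reading, but is unlikely to conceal severalfold growth across the group.

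The expected result is a weak liver signal at 2 months, a clearly stronger one at 4 months and the strongest at 6 months, with EGFP-virus controls remaining near background. Individual mice will differ widely, and very large, poorly perfused tumours may level off, but the overall course should be upward.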